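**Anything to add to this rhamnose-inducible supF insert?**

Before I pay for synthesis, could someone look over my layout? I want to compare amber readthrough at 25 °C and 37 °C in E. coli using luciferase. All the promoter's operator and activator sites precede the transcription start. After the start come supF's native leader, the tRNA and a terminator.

**Accepted answer**

Your layout is fine. The design to watch for has an operator copied into RNA directly ahead of the tRNA. That can silence a suppressor, as it does with LldR-controlled supP, where inserting a hammerhead ribozyme rescues it.

Your regulatory sites all sit before the start, so they never reach the transcript. You'll make a normal precursor whose native leader RNase P removes, and a ribozyme is unnecessary. Order it as drawn, and compare induced and uninduced cultures at each temperature, with no-suppressor and stop-free luciferase controls.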